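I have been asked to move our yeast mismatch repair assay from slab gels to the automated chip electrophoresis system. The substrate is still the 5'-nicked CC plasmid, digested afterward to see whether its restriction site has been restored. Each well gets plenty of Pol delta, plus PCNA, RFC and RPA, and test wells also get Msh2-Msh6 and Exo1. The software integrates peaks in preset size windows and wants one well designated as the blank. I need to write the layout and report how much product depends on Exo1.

I should use Msh2-Msh6 without nuclease as the reference well. My first instinct was the polymerase mix, but Pol delta restores the site by strand displacement, and Msh2-Msh6 suppresses that through its PCNA interaction, even without binding the mispair. Subtracting the polymerase signal would remove background that is no longer there.

So I need four wells: core mix, core plus Msh2-Msh6, core plus Exo1, and core plus both. I will start near 1.3 moles of Msh2-Msh6 per mole of PCNA trimer, or about 380 fmol against 290 fmol. I expect product from the core, almost none with Msh2-Msh6, and recovery with both. That ratio may not transfer exactly, so I will titrate it. A fifth well, with Msh2-Msh6 and excess PCNA, should regain product if my reference is suppressed and otherwise healthy.

The size windows need care too. Displacement leaves a flap that slows one fragment, and I do not know how far it shifts on this chip. I will check against a gel, then report total cut DNA and mature product separately.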